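A genetic driver line is meant to label chosen fly neurons so that their shapes can be traced. Apparently, however, a line can shorten the branches it labels, possibly through toxicity. Tracing more brains from that line repeats the error, and an independent labelling method is needed to expose it.

Plant physiologists follow photosynthesis using bright flashes. In cold, brightly lit plants, flashing more often than hourly seems to cause a decline resembling cold injury, perhaps because chilling slows repair. Both methods risk recording their own effects as properties of the specimen.

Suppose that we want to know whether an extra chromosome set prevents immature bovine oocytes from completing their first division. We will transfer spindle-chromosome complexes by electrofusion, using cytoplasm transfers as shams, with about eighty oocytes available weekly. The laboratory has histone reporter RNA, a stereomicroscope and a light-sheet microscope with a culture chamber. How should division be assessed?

Filming everything is tempting, but all our evidence would then come through one method that acts on living material. Any harm it does will recur faithfully, and may be greatest in specimens already under strain. The light sheet corresponds to the flashes, transfer to the cold, and each week's movies to more brains from the same line. We might thus overestimate the arrest caused by extra chromosomes. Sparse evidence points this way in mice, although in cattle it is only a suspicion, and no mechanism shared with flies or plants is implied.

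Since transfer may sensitise oocytes to imaging, filming the shams alongside them is insufficient. Make the primary endpoint polar body extrusion, scored once under the stereomicroscope and confirmed by chromosome spreads. Inject all oocytes with reporter, film half of each group, leave the other halves in the incubator, and score everything at the same hour. A deficit among unfilmed recipients can be assigned to the transfer. If it appears only with filming, and the unfilmed comparison is precise enough to exclude a meaningful loss, report an imaging-dependent failure. Then keep unilluminated oocytes in the microscope chamber to distinguish light from culture conditions.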